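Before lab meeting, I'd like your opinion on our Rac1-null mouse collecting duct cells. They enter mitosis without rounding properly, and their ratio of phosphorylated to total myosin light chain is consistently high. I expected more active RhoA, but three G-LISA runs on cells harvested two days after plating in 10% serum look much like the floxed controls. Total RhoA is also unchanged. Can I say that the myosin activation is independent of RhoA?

Hold that conclusion until you have assayed G2 cells. Without Rac1, RhoA can be overactive specifically before mitosis, and the rest of your cycling population would mask it.

Grow both genotypes to matching subconfluent density in your usual serum. Leave one dish of each on vehicle, stop another at G1/S with two rounds of 2 mM thymidine, and stop a third in G2 with around 9 µM RO-3306 for 16–20 hours. Have cold lysis buffer ready when the block ends. Null cells can reach mitosis within roughly a quarter of an hour of washout, well ahead of controls.

Confirm G2 by DNA content, high cyclin B1 and low phospho-histone H3. Then compare RhoA activity and myosin phosphorylation between genotypes within each condition, using equal protein and at least three independent repeats.

A gap that opens only in G2 would reconcile your blots with your G-LISA. The evidence for this timing is modest and relies on drug arrest, so also check whether Y-27632 restores rounding in unsynchronized null cells.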